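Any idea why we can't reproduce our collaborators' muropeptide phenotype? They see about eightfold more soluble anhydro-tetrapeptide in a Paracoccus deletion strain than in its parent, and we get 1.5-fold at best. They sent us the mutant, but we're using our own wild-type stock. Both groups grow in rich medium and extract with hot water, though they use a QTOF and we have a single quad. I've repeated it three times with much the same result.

My best bet is your wild type. Lab stocks diverge, and if yours has about five times their parent's baseline, that explains the whole gap. Ask for the exact parent, their medium recipe and frozen extracts of both strains.

Run their extracts first, then grow both wild types and the mutant together, three cultures each. Compare signal per unit biomass as well as ratios. The results should separate these causes:

1. The wild types differ. If their parent restores the eightfold change, use it from now on and confirm the phenotype by complementation.
2. Your measurement compresses the ratio. If their extracts also give 1.5-fold, a coeluting ion may be inflating the wild-type peak on your single quad, or the mutant signal may be saturating. Use selected ion monitoring, a shallower gradient and a dilution series. A ratio that rises on dilution suggests saturation or matrix effects.
3. Growth or harvesting differs. If their extracts give eightfold but your cultures don't, match the medium, aeration, harvest OD and washes. Chill and process quickly, because these pools turn over fast.
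4. The mutant is mixed or has acquired a suppressor. Check the deletion by PCR and test several colonies from the original stock.

If it's still unresolved, send them your extracts for the QTOF and sequence all three strains.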